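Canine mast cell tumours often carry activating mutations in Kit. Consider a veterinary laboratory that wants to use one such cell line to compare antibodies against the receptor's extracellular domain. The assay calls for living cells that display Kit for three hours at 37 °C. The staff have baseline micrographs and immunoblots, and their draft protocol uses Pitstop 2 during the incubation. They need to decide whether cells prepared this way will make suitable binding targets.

An antibody binding signal arises from receptor that both survives the incubation and remains exposed. Constitutively active Kit normally leaves the surface through clathrin-coated pits, carries little ubiquitin and is broken down slowly. When those pits are blocked, it appears to shift into raft-dependent uptake, with heavier ubiquitination and faster destruction. Pitstop 2 alone can thus deplete the target within three hours and make a good antibody look weak.

The remedy is to close both routes at once. Filipin disrupts the raft route, and is needed even though it has little effect on Kit by itself. Rescue has been shown only qualitatively in one mouse line, and experience elsewhere is mixed, so it must be validated in dog cells.

Dissolve both drugs in DMSO, making the filipin fresh and shielding it from light. Prepare duplicate sets of four cultures, receiving vehicle, 50 µM Pitstop 2, 1 µg/mL filipin, or both. Add the drugs at the same moment and leave them for three hours at 37 °C.

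Fix one set in 4% paraformaldehyde for 20 minutes, permeabilise it, and stain for Kit and transferrin receptor. Lyse the other and blot for both receptors and PI3K p85. Run the gel far enough to separate mature Kit, near 160 kDa, from its precursor, near 145 kDa. Then calculate the following:

Fraction preserved = (mature Kit / p85 in treated cells) ÷ (mature Kit / p85 in vehicle).

Expect a value below one for Pitstop 2 alone. The combination is suitable for antibody testing only if its value is near one and Kit outlines the plasma membrane. Blocked transferrin uptake proves neither point, and transferrin receptor cannot serve as the loading control because it also falls during clathrin blockade. If Kit is still lost, titrate filipin while monitoring membrane integrity, and consider whether serum is binding the drugs.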